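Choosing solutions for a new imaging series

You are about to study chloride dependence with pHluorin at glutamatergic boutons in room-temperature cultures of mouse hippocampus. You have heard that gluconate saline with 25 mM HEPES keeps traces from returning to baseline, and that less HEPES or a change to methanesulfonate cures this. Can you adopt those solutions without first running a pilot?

Yes. In this preparation, gluconate with 25 mM HEPES leaves reacidification unfinished, and either remedy lets it go to completion. Simply equalising HEPES across baths does not prevent the plateau. Replace all the NaCl with sodium gluconate in 5 mM HEPES for one solution, and with sodium methanesulfonate in 25 mM HEPES for the other, both at pH 7.3. Give each a chloride control with the same buffer content. Acidification will still be slower than normal in both. Start the series with these solutions and assign that common slowing to reduced chloride.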